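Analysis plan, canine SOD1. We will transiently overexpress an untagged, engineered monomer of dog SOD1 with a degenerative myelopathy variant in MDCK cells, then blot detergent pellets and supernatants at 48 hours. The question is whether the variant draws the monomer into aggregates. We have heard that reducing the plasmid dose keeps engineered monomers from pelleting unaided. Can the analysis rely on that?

Under ordinary overexpression, untagged human F50E/G51E monomer pellets about as heavily as the disease mutant A4V by 48 hours, although its fluorescent fusions look soluble. Ours could do likewise, and less plasmid might not prevent it.

We will therefore fractionate our exact monomer alone, beside wild type and an aggregating standard, under assay conditions, comparing pellet-to-supernatant ratios across three repeats. Microscopy will not replace this. A high baseline triggers a lower dose and retesting. We will score induced insolubility only when a near-wild-type baseline rises with the variant at matched total DNA. Otherwise, we will require independent evidence of association.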